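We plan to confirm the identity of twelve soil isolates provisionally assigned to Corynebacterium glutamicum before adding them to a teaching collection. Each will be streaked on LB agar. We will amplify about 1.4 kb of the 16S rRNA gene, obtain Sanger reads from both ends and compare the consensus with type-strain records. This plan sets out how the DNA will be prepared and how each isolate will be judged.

Template will come from boiled colonies. Extraction needs more thought when C. glutamicum is destined for long-read genome sequencing, where broken DNA limits the assembly. In that setting, Zymolyase in warm mixed detergents with DTT is one working option. Our target is only about 1.4 kb, and PCR needs just a few intact copies of it, so partial lysis and fragmented chromosomes are acceptable.

1. We will restreak each isolate and choose a well-separated colony, since mixed templates give overlapping Sanger peaks.
2. We will suspend a small amount of the colony in 50 µl of nuclease-free water and boil it for 10 minutes.
3. We will spin down the debris and use 1 µl of supernatant in a 25 µl PCR with universal bacterial 16S primers.
4. We will run 30 cycles, with annealing and extension set for the primers and polymerase. A known C. glutamicum colony and a water blank will accompany the samples.
5. We will check the products on a 1% agarose gel, accepting a single band of the expected size when the blank is clear. A failed reaction will be repeated with tenfold diluted template, because excess cell material can inhibit PCR.
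6. We will clean up the products and sequence them in both directions.
7. We will trim poor-quality ends, merge the reads and resolve disagreements by inspecting the traces.
8. We will compare each consensus with type-strain sequences and report identity and alignment coverage. Where close relatives match about equally well, the assignment will stay at genus level.

Isolates with clean traces and a clear best match to C. glutamicum will be entered as consistent with that species. All twelve will go through the boiled-colony procedure.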